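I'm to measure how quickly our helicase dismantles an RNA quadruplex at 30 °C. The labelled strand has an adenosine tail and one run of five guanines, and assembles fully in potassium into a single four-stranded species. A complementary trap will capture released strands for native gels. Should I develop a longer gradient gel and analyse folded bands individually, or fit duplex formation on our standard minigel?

I'd be inferring the loss of a particular structure from the appearance of a product. That gives an overestimate whenever something else turns into the same product. With many G-rich RNAs, an intermolecular quadruplex can produce all the duplex while the intramolecular one gets the credit, and only following each band exposes it.

For that to happen, though, two folded populations must coexist. An intramolecular quadruplex needs more guanine runs than this strand has, and my starting material is one species. Any duplex must come from the assembly that I mean to study, so a longer gel would add nothing.

I'll use the minigel, plot the duplex fraction against time beside the usual trap-only control, and fit an apparent rate.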